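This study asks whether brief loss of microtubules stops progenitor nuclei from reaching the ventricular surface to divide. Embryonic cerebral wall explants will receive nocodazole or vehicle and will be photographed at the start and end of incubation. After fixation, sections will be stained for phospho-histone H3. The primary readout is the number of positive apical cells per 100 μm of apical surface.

Densities will be corrected for surface expansion before groups are compared. Brief nocodazole exposure can thin the wall and lengthen its apical surface about 1.2–1.3-fold. That alone lowers density by roughly 20%, mimicking a migration defect. Results differ among laboratories, so we will measure expansion in our own explants.

1. We will trace the curved apical edge between the same landmarks in both photographs, along the sectioning direction.
2. The expansion factor, s, will be the treated after/before length ratio divided by the vehicle ratio.
3. For each treated explant, corrected density will be s × 100 × count / traced length in μm.
4. We will report raw density, s, and corrected density, carrying the uncertainty in s into the comparison.

En face ZO-1 staining will provide an independent check. If endfoot areas indicate equal spreading in both directions, we will use s² for sections of fixed thickness, which could reverse the apparent effect.

Only the remaining difference will be interpreted. Because nocodazole can also delay mitotic exit, quantifying blocked arrivals would require live tracking.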